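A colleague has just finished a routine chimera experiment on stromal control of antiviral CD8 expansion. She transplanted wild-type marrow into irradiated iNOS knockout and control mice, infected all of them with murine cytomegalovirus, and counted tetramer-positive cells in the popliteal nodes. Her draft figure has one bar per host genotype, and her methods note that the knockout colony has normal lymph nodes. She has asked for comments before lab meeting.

First establish that each chimera's nodes actually swelled. This requires repeating the experiment with uninfected mice of each chimera type, plus infected and uninfected unirradiated mice of both genotypes. Within groups, take the ratio of infected to uninfected geometric mean cellularity. Normal nodes in the colony offer no assurance, because lymphocyte trapping may fail only when deficiency and irradiation combine. Although evidence is slight, such failure could make enhanced expansion appear reduced. If knockout chimeras barely enlarge while controls do, her two bars cannot settle what the stroma contributes.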